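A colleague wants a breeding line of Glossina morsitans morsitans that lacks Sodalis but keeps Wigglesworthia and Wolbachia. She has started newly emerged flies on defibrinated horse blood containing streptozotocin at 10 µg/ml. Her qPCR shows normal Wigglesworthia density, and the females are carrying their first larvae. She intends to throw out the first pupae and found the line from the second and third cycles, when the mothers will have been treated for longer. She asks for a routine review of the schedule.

She should keep those first pupae, because they are probably the only ones she will get. At 2.5–20 µg/ml, streptozotocin atrophies the ovaries and ends deposition after one cycle. Wigglesworthia stays normal throughout, so her qPCR cannot vouch for fertility. The drug appears to harm the fly directly.

She should start fresh flies on 0.5 µg/ml in every meal from emergence, feeding about every 48 hours. This preserves fecundity while still giving Sodalis-free offspring. Females should be mated at three to four days and stay on treatment. Because the dose rests on evidence from one colony, she should compare larvae per surviving female with untreated controls through at least the second cycle.

All pupae should be saved by cycle. She can then screen the offspring by exochitinase qPCR and microaerophilic culture, with untreated flies as positive controls, and compare Wigglesworthia and Wolbachia copies per host genome with age-matched controls. Cleared offspring should be intercrossed without drug, with clearance confirmed in their progeny and every two weeks afterwards.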